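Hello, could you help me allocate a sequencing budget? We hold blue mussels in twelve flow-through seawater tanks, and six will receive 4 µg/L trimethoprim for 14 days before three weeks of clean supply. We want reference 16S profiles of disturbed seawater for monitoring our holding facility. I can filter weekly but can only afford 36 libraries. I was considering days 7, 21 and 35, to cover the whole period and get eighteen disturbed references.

I would choose days 14, 0 and 21, in that order, and freeze all the other filters. Your schedule could miss the shift entirely. In fish tanks, low doses can take two weeks to alter water clearly, and the change can disappear within a week of washout despite persisting on skin. That evidence is limited and comes from freshwater, so day 21 is your own test of fading.

For each date, rarefy to a common depth, calculate Bray–Curtis dissimilarities and run PERMANOVA between treated and control tanks, with the tank as the permuted unit. Same-day controls matter because untreated seawater drifts too. Chance R² averages 1/11 with twelve tanks.

Accept treated samples as disturbed references only if they lie further from controls than controls lie from each other, beyond any gap on day 0. Expect to end up with perhaps six references. File control-like day 21 water as "previously exposed, no detectable disturbance", and exclude borderline sets.

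To learn whether the mussels themselves have recovered, you will need to sample the mussels.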